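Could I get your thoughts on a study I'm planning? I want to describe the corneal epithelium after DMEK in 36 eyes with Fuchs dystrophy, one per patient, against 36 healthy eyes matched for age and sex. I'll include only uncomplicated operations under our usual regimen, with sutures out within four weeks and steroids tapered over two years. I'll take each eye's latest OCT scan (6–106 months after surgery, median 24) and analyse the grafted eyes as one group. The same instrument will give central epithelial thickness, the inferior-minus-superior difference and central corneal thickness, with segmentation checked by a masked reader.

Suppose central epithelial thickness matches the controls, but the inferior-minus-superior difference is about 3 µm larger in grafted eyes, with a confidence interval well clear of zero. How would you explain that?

Corneal epithelium turns over within a week or two, so an asymmetry seen months or years after surgery implies something that keeps maintaining it. Healthy epithelium is already slightly thicker inferiorly, largely because of upper lid action, and it also thickens over stromal depressions and thins over elevations. Either influence can change the vertical pattern while leaving the centre normal.

Pooling scans from 6 to 106 months could mix healing stages. However, most oedema clears within the first few months, and the sutures are long gone. If a quarter of the eyes were still healing and alone produced the result, they would need an excess of about 12 µm each, which is implausible after uncomplicated surgery and would be conspicuous. Slow remodelling may add scatter, but it is unlikely to create the difference.

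Treatment is a more plausible contributor. With a two-year taper and a median follow-up of 24 months, about half the eyes will still be receiving steroids, possibly with preservative. Drops can alter the surface and the tear film, which OCT generally includes in epithelial thickness. To explain everything, they would need to add roughly 6 µm in treated eyes, more than the normal tear film's entire thickness. A partial contribution is more credible, and plotting asymmetry against time, marked by drop use, would help reveal it.

The likeliest explanation is a real, modest redistribution of epithelium, with central thickness restored. It probably reflects altered lid and tear interaction or compensation for stromal shape left by earlier oedema and the incisions. Superior thinning associated with a lower lid would favour the former, while thickness changes mirroring stromal curvature would favour the latter. The finding can be reported as a feature of Fuchs eyes after DMEK, although separating the operation from the preceding disease would require preoperative maps or unoperated Fuchs eyes.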